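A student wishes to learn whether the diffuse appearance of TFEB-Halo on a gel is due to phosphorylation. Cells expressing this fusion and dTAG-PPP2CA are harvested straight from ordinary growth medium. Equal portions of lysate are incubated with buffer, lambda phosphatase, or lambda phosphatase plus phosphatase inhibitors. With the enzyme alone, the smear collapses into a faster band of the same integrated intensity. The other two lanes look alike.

Halo fusions require caution when cells receive a chloroalkane compound to recruit a phosphatase, because such compounds can deplete the target and make protein loss resemble phosphate removal. These cells received no bridging compound. The enzyme was added directly to lysate, and the total signal was conserved.

The conventional interpretation therefore holds. Compare mobility across the three lanes, and attribute the inhibitor-sensitive shift to dephosphorylation. The student can conclude that phosphorylation produces the smear and use the collapsed band as a mobility reference, with no need to change tags.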